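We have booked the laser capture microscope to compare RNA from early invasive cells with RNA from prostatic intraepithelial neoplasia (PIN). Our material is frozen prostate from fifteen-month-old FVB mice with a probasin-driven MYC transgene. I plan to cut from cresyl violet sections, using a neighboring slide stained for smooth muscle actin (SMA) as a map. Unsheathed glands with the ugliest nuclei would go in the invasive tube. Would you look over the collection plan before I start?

Add a keratin 5 or p63 guide slide before cutting anything. As planned, your invasive tube could fill with cribriform PIN, which commonly loses its sheath while holding on to basal cells. Choosing the ugliest nuclei compounds the error, because the microinvasive buds that sprout from these glands look milder than PIN.

Flank each capture section with basal-stained sections, and keep SMA and H&E guides close by. Make sure benign glands light up. Follow each muscle-free edge on both flanking slides, since a lone flattened basal cell may appear on only one.

Then collect into four tubes. The first takes ordinary PIN. The second takes cribriform glands that retain basal cells and stay out of the stroma. The third takes small buds entering stroma, labeled as apparent microinvasion with their basal status noted. The fourth, unequivocal carcinoma, takes only glands infiltrating stroma or fat with no basal cells on either flank. Keep the last two apart even if material is scarce.

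These distinctions are descriptive, with no known error rate. Map a few blocks both ways first to see how many targets change tubes.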